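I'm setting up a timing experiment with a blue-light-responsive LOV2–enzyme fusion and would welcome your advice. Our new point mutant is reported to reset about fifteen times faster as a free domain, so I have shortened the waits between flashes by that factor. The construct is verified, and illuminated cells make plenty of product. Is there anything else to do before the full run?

Yes, find out whether it still turns off. Abundant product could mean a damaged cage, since recovery mutations often leave fusions more active without light. Assay mutant and parent together, with and without illumination, matching temperature and incubation time. If the mutant leaks badly, screen other substitutions.

If it passes, measure its shutoff relative to the parent by varying the gaps between flashes, and set your waits from that. Fifteenfold in a free domain can shrink to around twofold. Not every lab sees these problems, so verify both in your cells.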